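An immunologist would naturally assume that a drug which stops immune cells shedding a receptor leaves more on their surface. Yet inside mouse tumours, a working blocker can leave less of the receptor CD16a, probably because its manufacture and internalisation change there too.

A developmental biologist might likewise take two sister astrocytes lying side by side for a fresh division. But such pairs remain common in mouse cortex after division has nearly stopped, probably because older sisters are slow to part. Both scientists are reading one process from an amount that several processes set.

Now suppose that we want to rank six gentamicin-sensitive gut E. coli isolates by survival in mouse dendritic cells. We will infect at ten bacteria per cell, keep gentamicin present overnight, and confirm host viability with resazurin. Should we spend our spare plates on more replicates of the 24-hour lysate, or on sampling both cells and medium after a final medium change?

Our lysate is another amount with several influences. Killing corresponds to shedding or division, the process we care about. Live exit corresponds to internalisation or separation, the one we forget. A bacterium that gets out dies in gentamicin, so a frequent leaver would look easily cleared. This happens in macrophages, even with normal bulk viability. In dendritic cells it is a suspicion, which more lysates cannot settle.

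So take the second option, and since the antibiotic destroys the evidence, leave it out of that final change. Wash twice, wait about two hours, and plate the whole supernatant and the lysate separately. Beforehand, check each isolate for growth by timed colony counts of supernatant free of host cells, because optical density can miss early divisions. Shorten the window if counts rise. Call an isolate well cleared only when retention and release are both low.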